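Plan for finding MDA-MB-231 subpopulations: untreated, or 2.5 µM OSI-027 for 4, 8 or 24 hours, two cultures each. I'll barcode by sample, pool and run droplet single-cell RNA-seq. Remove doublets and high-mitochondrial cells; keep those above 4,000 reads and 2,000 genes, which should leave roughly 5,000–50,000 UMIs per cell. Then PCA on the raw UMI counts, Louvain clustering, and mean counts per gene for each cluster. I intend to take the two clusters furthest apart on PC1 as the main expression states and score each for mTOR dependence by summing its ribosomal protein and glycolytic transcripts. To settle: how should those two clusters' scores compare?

Let's follow a transcript from the cell to the score. It has to be released, captured, reverse-transcribed and sequenced, and most are lost along the way, with the surviving fraction varying between droplets. UMIs remove amplification duplicates but do not restore those losses. Pooling reduces batch differences, and filtering removes poor cells, yet we still have a tenfold range of totals, reflecting both capture and cell size.

Next we put those raw counts into PCA. A cell with 50,000 UMIs has more of nearly everything than one with 5,000, and abundant genes dominate the variance. PC1 will therefore largely track total counts, and Louvain can cut that continuum into clusters. We then pick its two extremes and sum ribosomal protein and glycolytic transcripts, which are among the most abundant. If these make up roughly 20% of each cell, clusters averaging 8,000 and 35,000 UMIs score 1,600 and 7,000 with identical expression profiles.

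Could OSI-027 outweigh this? We would need a coordinated, severalfold transcript change. Glycolytic transcripts may fall, but mTOR controls ribosomal protein messages mainly through translation, and untranslated messages are still counted.

We should therefore expect the high-UMI cluster to score several times higher, roughly in proportion to its total counts, without showing greater mTOR dependence. We should plot PC1 against total UMIs, then normalise for depth, log-transform, select variable genes and recluster. We can then compare background-matched scores across treatment times, with dependence itself requiring a growth or survival response to the inhibitor.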